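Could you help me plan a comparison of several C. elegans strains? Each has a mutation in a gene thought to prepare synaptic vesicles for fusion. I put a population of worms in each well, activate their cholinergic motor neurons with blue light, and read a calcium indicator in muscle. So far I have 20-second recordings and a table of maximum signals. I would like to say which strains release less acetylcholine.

Record again with about 120 seconds of continuous light. Even severe priming defects can leave the maximum unchanged, probably because the muscle becomes more excitable, so your table could miss them. They show up as earlier fatigue.

Subtract the blue-light offset, then calculate N(t) = ΔF(t)/ΔF(peak) for each well. Average N(t) over a late window, starting with 90–120 seconds, and look for strains that score below wild type. This score is unvalidated, so choose the window using wild type and a known priming mutant, fix it, and confirm their separation on fresh populations.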